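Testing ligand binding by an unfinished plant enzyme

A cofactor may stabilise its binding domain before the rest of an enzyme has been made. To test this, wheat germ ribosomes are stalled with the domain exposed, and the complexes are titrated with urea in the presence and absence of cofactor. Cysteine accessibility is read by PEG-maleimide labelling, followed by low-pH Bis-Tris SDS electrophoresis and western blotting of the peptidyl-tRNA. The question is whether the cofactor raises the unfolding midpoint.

Most people would locate the band in the urea-free lane and copy its box across the blot, trusting SDS to erase each sample's history. Yet peptidyl-tRNA can run faster after incubation at intermediate urea concentrations. A fixed box then misses signal, and the dip can be mistaken for cleavage, release or unfolding. The evidence comes from one protein system and the mechanism is unknown, so check its size and range in your own complexes.

1. Run both urea series without PEG-maleimide to locate peptidyl-tRNA in every lane.
2. After incubation, digest part of each sample with RNase A and run it alongside. A level row at the free-chain position shows that any dip depends on the tRNA. If differences persist, investigate incomplete digestion, proteolysis or gel distortion.
3. For the measurement, use a single cysteine that is buried when folded and lies outside the exit tunnel. Equilibrate for at least two hours at 10 °C, label with 2 mM PEG-maleimide for ten minutes and quench with excess DTT.
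4. Place boxes lane by lane, and calculate f = labelled/(labelled + unlabelled) within the blot's linear range. The shift need not affect this value if the species remain resolved.
5. Fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT]. Here a is the folded baseline, b the amplitude, C the midpoint and m the denaturant dependence. Fix m at the isolated domain's value, assuming it is unchanged on the ribosome.
6. Fit only points below about 3 M urea, because ribosomes dissociate, and verify the usable range for plant ribosomes independently. A surviving peptidyl-tRNA band does not prove that they are intact.
7. Validate labelling against circular dichroism for the isolated domain. A complex with a very long linker should approach the same stability.

Finally, compare C with and without cofactor. That comparison rests on intensities, and the position of the dip is no measure of binding.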